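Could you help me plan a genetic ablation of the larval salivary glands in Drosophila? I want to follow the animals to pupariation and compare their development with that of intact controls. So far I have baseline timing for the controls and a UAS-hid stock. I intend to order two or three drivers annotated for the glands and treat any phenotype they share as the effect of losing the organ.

A quick experiment could persuade you that larvae cannot live without salivary glands, although they can pupariate on soft food. AB1, C147, T155 and 34B all leave no larval survivors when driving hid. They probably also express in vital tissues, so agreement among them would be misleading.

Your most important decision is to use GawB-derived hsp70-Gal4 with no heat shock. Its constitutive activity in the glands is enough to destroy them.

1. Check the construct before ordering, because other heat-shock drivers may differ. A third-chromosome insertion is known to work.
2. Cross the line to UAS-nuclear-GFP. At your rearing temperature, fluorescence should be confined to the glands in all three instars.
3. Cross it to flies carrying both UAS-hid and UAS-nuclear-GFP, and keep the reporter-only cross as your control.
4. Maintain 25°C from egg laying to pupariation. Never reach 30°C, even during handling, as heat stress can induce Gal4 across the body. This excludes heat-shock experiments and Gal80ts shifts at 30°C or higher. The reporter stays specific at 29°C, but the margin is narrow.
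5. Supply freshly mixed yeast paste, about one part dry yeast to one part water, and keep it wet. The larvae probably lack their usual food lubricant.
6. Look for living hid larvae with no detectable glands, alongside controls with obvious ones. Green nuclei in other organs signal unwanted induction.
7. In a pilot, find the fraction p of hatchlings that pupariate. For N puparia, start at least N/p hatchlings, taking the lower confidence limit for p.

If you want a second driver, put it through the same checks, and drop it if all the larvae die. The support for this approach is qualitative, so measure survival, delay and the time of gland loss yourself. Even healthy survivors could have lost cells in a dispensable tissue.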